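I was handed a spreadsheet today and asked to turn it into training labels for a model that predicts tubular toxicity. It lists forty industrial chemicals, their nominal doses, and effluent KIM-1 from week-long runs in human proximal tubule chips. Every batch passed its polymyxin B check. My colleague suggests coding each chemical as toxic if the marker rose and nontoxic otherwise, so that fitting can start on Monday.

What would my nontoxic label mean? Only that the cells released no extra KIM-1. That can happen at ten times a concentration that kills cells, and passing with polymyxin B says little about other kinds of damage. The model could learn to call those kinds safe. Evidence is too scant to give a miss rate, so I cannot correct for it statistically.

I will label the flat chemicals undetermined and request week-long chip repeats with live/dead and nuclear staining at every dose, plus controls. A quick plate screen would change both duration and format. I need at least three random regions per tubule, giving each chip a percent viability of 100 × (nuclei − dead cells) / nuclei.

A chemical lost to tubing would also look clean. I will therefore ask for LC–MS/MS of parent and metabolites in inlet medium, effluent and lysates, with cell-free chips to estimate losses.

Excess death earns "injures chips." Only negative direct measures with demonstrated exposure earn "no detectable injury." Unresolved chemicals stay out of training.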